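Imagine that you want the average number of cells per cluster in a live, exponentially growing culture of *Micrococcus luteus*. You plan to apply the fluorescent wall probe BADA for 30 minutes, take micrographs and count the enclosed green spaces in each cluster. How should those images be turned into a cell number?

Start with one enclosed cell. Each completed septum that divides a compartment in two adds one cell, so a cluster with S such partitions contains N = S + 1 cells.

A green image records only partitions carrying enough probe. If D of them are dark, it shows G = S − D + 1 compartments. Hence N = G + D, and green alone cannot supply D.

In live, exponential *Deinococcus radiodurans*, a 30-minute BADA pulse can leave septa dark despite labeling the outer wall. Whether *M. luteus* behaves likewise needs checking, which requires a marker independent of wall labeling. Septa are lined by membrane, so use Nile Red.

As a starting recipe, give 31 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, rinse and image immediately. Use settings at which cells given only Nile Red have no green septa. Score unselected clusters in green first, then inspect the noisier red channel. Take D as the number of completed red-only partitions, and report the average of G + D.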